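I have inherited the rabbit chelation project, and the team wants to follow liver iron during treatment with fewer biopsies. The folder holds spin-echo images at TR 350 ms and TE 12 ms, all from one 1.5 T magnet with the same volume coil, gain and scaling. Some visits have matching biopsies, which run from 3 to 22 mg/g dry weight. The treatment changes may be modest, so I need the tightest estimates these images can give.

I should regress ln(biopsy iron) on mean liver intensity alone. My reflex would be to divide by back muscle, but what would that correct? The scaling never changed. With a short TR and these moderate loads, I would probably just import muscle fluctuations that could hide a treatment response.

I'll take the mean, S, from roughly 10 × 10 mm of even, vessel-free liver on a central slice. Then I'll fit ln(iron) = a + b × S and convert back with exp(a + b × S). Repeat visits call for a random effect for rabbit, with residual variance allowed to vary with signal.

Support for this choice is limited and comes from minipigs, so I need my own check. I'll measure paraspinal muscle too, fit the ratio the same way, and compare percentage errors while holding out whole rabbits. Muscle stays only if those errors shrink.

I also need regular phantom scans and a note on the console, because one change of gain or coil would invalidate my curve.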